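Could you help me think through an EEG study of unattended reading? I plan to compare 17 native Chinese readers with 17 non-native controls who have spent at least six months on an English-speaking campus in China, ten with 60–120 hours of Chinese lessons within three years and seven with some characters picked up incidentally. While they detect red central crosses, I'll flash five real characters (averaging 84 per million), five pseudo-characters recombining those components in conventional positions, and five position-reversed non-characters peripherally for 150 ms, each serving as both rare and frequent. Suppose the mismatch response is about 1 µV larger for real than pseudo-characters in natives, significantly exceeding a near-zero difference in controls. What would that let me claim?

I first want to work out what the subtraction removes. Because every item serves as both rare and frequent, I can compare each stimulus with itself, which cancels its basic visual response. Some sets might still be easier to tell apart by shape, but both groups see the same shapes, so that alone should produce an effect in the controls too.

I do wonder whether the controls know too much Chinese. Lessons and campus life could teach them common components and their usual positions, which would help them reject the position-reversed items. Separating real characters from well-formed pseudo-characters is harder, because it requires knowing which particular combinations exist. At around 84 per million, these characters are familiar to natives but probably mostly outside a beginner's repertoire, and recognizing one in class is far from registering it peripherally in 150 ms during another task. Any such knowledge would also tend to shrink the group difference, and the controls' near-zero effect gives little sign of it. A short recognition test afterwards would document what they know, but I see no threat to the comparison.

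Could the natives be sneaking a look? The flashes are generally too brief for a reactive eye movement. Covert attention remains possible, but similarly good cross detection in both groups would make a large difference in attention unlikely.

So I would claim that native readers distinguish these real characters from orthographically legal pseudo-characters even when they are task-irrelevant and attention is directed elsewhere, and that this sensitivity is associated with extensive Chinese experience. The significant group-by-stimulus interaction is the right evidence, and it supports automatic access to stored whole-character representations. I would describe the controls as having minimal Chinese literacy and stop short of claiming access to meaning or pronunciation, since familiarity with these five written forms is enough to explain the result.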